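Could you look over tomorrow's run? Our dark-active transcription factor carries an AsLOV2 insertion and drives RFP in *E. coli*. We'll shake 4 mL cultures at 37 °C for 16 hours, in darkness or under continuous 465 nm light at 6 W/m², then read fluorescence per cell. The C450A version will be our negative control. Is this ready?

Your control relies on one substitution to abolish a response all night. Small disabling changes often leave some activity, which a large dose can bring out. A plant hormone receptor redesigned for another chemical still responds weakly to plenty of the original hormone, probably because some affinity survives.

Your large dose comes from duration, and totals about 350 kJ/m². The control's RFP will fall, and you could dismiss a working switch as light damage.

C450A protects against brief handling light, but your schedule switches these hybrids off, even with shaking. Add the insert-free factor, which should stay bright if the light is harmless, and a factor-free strain for background. Measure culture temperature, since lamp heating can mimic switching. Then try several exposure lengths, and use C450A as a negative control only where it matches its dark counterpart.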